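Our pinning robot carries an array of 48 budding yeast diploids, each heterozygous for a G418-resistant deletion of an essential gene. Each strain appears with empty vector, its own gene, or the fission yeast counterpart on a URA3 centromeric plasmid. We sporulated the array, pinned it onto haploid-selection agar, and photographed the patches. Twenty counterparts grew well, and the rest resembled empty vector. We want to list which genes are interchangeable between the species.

Start with what makes a patch. Its growth is roughly background plus the number of plasmid-bearing deletion spores multiplied by the growth of each. When that product is small, real rescue resembles empty vector. Haploid selection can miss about a third of complementing genes, and even native ones. A good native patch shows only that strong rescue is visible.

Separating spores removes the background. A tetrad holds two wild-type and two deletion spores. If each receives the plasmid with probability p, then N tetrads yield about 2Np carriers of each kind. Wild-type carriers therefore estimate how many chances you had to see rescue. The procedure follows from this.

1. Accept clear positives after confirming plasmid dependence.
2. Dissect all 28 others beside both controls, whatever their native patches showed. Use nonselective medium and wait about a week.
3. Count survivors, including tiny ones. Empty vector should give at most two per tetrad. Rescue gives some tetrads with three or four, and because p is below one, three is enough.
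4. Replica-plate onto G418, uracil-free medium, and 5-FOA. Rescued spores grow on the first two and fail on the third.
5. Begin with twenty tetrads and continue until you have about fifteen G418-sensitive spores that grow without uracil.
6. Call complementation when rescued spores recur, adding "partial" if they are consistently smaller than native-rescued ones. Call a negative only if adequate dissection yields none and the native gene rescues. If the native gene fails in tetrads or empty-vector deletion spores live, leave the gene unresolved.

Report pinning and dissection separately. Even a tetrad negative may reflect expression, localization, or codon usage.

The miss rate rests on little evidence, its cause is unproven, and laboratories report mixed results. Check it on your array by counting the negatives that dissection overturns.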